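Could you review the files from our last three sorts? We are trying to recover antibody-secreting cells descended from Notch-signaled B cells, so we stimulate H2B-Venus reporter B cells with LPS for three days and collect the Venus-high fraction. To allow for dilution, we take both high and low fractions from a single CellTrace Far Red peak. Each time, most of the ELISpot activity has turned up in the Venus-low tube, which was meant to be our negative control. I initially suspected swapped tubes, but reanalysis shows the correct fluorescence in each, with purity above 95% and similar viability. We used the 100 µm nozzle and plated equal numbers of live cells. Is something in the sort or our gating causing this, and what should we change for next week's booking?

I don't have the files here, but your checks argue against a sorting fault. At equal division number, cells further toward antibody secretion are more often Venus-low, so your gate probably excludes the cells you want. They may lose Venus through reduced reporter expression or increased histone turnover, or come from already dim founders. Matching CellTrace peaks controls for division but none of those, so Venus-low isn't a valid negative control for past signaling.

Check these in your existing files:

- Within the sorted peak, plot Venus against size, plus B220 and CD138 if included. Large, B220-low, CD138-positive cells concentrated in the low fraction would explain the ELISpot.
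- Backgate to see whether tight scatter or singlet gates exclude Venus-high blasts, and widen them if so.
- Make sure you aren't using the dimmest CellTrace peak, which can hide several generations.

Next week, sort Venus-high and Venus-low cells before stimulation, culture them separately in LPS for three days, and plate equal live numbers in threefold dilutions regardless of final fluorescence. Sort within follicular and marginal zone gates, since marginal zone cells are both Notch-experienced and faster LPS responders. About half of them are already dim despite high levels of the Notch target Hes1, so these aren't a negative control either. Split them at the histogram valley and check Hes1 or Dtx1 in both fractions, remembering that other pathways also regulate these genes. Include an unsorted control, and measure Venus and CD138 daily.

If initially bright cells produce dim secretors, you've confirmed signal loss. If initially dim marginal zone cells produce most secretors, they may have been primed to differentiate and lost Venus before the sort. To capture signaling during culture, sort at about 24 hours instead, or move to permanent Notch-dependent Cre labeling in the longer term.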